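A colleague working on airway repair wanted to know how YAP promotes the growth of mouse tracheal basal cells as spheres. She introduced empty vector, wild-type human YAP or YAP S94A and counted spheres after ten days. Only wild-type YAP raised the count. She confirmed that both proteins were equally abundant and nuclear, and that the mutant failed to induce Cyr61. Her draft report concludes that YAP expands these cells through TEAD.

Her data support a narrower conclusion, which is that the mutated region is required. The controls show that the protein is present and has lost TEAD activity, but they cannot reveal what else it has lost. S94A also weakens association with serum response factor (SRF). In basal mammary cells, it can eliminate a sphere response that TEAD depletion enhances. Support for that mechanism is thin, and it may not apply to the airway, so she needs a direct test.

She should measure which Tead paralogs are expressed and target them together, crossing control or Tead shRNA with vector or wild-type YAP. An Srf shRNA arm would be useful too. Cyr61 and Ankrd1 must go down, or the experiment says nothing.

Within each background, she should subtract the vector count from the YAP count, then divide the knockdown difference by the control difference, watching for baseline changes. A value close to zero in healthy cultures backs her draft, especially if shRNA-resistant TEAD restores the response. A value around one or higher argues against it, although residual TEAD cannot be excluded.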